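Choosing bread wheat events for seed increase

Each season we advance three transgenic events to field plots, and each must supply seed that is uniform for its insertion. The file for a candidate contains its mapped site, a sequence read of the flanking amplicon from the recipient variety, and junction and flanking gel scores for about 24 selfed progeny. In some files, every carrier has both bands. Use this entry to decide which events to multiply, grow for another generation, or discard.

The usual practice is to score two bands as hemizygous and hold back events without homozygotes, but this can reject the very plants we need. When both target alleles carry the insert, flanking primers may amplify an equally long homeolog. A clean read from the recipient variety cannot exclude this, because its intact target wins the competition.

1. Align the A, B and D copies and any paralogs. Make sure the amplicon includes differences, so that its origin can be identified.

2. Attempt both junction PCRs. A missing junction will matter if the event later segregates oddly.

3. For families without homozygotes, calculate (2/3)^n for n carriers. This is the chance of that outcome under normal disomic inheritance, and it falls below 1% at twelve.

4. **Sequence the flanking band from the two-band plants before deciding any event's fate.** Compare it with each homeolog and the junction's genomic segment. Target bases support hemizygosity, whereas consistent homeolog bases indicate a probable homozygote. Skip this only if the site has no close copies or a confirmed homozygote gives no band under identical conditions.

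5. Replace primers that amplify off target, adding 3' mismatches to the homeologs and lengthening the interval if necessary. Require loss of the band in suspected homozygotes and retention in hemizygous siblings, which rules out simple PCR failure. Store homozygous DNA as a negative control.

6. Set aside events whose bands are on target but whose homozygotes remain absent in an adequate family. The insertion may be abnormal, so Mendelian segregation cannot be assumed. Lethal deletions and rearrangements are possible but unproven explanations.

7. Before multiplying a plant's seed, test about sixteen unselected selfed offspring by junction PCR. All must be positive, and a normal hemizygote passes only 1% of the time. Do not substitute marker resistance, which a second insertion could supply.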